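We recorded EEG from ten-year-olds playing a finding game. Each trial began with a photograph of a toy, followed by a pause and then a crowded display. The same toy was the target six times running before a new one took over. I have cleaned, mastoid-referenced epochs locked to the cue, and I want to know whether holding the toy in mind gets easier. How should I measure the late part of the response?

Establish polarity and topography before naming the component. Average across repetitions, plot Fz, Cz and Pz separately, and map 475–700 ms. Photographs can evoke a frontocentral negative slow wave there that shrinks with repetition. Voltage then rises, which the customary late positive component (LPC) reading would mistake for growing effort.

If you find that negativity, take each child's signed Cz mean in that window for every presentation. A positive later-minus-first difference means a smaller wave. Score the N2 (200–250 ms) and N400 (350–450 ms) separately. Evidence for this pattern is limited, so check the timings against your children's averaged waveform.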